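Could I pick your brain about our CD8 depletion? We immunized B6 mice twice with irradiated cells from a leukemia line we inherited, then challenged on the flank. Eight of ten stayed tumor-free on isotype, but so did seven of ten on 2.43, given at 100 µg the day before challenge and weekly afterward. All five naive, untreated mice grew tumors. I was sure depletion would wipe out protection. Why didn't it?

My best bet is that protection doesn't depend on CD8 cells alone. Whole-cell vaccines also induce CD4 cells and antibodies, including against bovine serum proteins carried on both vaccine and challenge cells. An inherited line might also be mismatched to B6, although growth in all five naive mice makes a major mismatch less likely.

Next is incomplete depletion, since 100 µg one day ahead may spare primed cells in tissues. Check blood, spleen and draining node using CD3 and CD8β, because bound 2.43 can mask CD8α. If cells remain, give 200 to 250 µg on days -3 and -1, then twice weekly.

The third possibility is the quickest to test, so do it first: stain the leukemia for CD8α and CD4. Many mouse T cell leukemias express CD8, in which case 2.43 could have cleared the tumor itself and hidden a real loss of protection. Your untreated naive controls wouldn't reveal that. Check its H-2 type while you're there.

For the repeat, add naive mice on 2.43 and immunized groups given GK1.5 alone or with 2.43, and challenge with cells grown serum-free or in mouse serum. If protection survives verified double depletion, test serum transfer and NK depletion. If the line expresses either target, transfer purified immune T cell subsets into naive mice instead.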